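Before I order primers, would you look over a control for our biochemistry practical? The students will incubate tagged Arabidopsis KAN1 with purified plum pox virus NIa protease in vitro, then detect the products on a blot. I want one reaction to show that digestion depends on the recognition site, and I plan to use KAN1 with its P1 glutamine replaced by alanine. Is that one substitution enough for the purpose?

Yes, order those primers. A lone P1 alanine does sometimes leave an NIa substrate cleavable, as with Arabidopsis EML2 expressed in leaves, where the mutant still yields fragments of about the usual size. That is when adding an alanine at P2 is worth trying. Your class, however, will digest KAN1 with plum pox protease in vitro, and for that substrate, enzyme and setting, the single change is known to block cleavage.

Set up the practical in the ordinary way. Give each group equal amounts of wild-type and mutant KAN1, and have them incubate each with active protease and with an inactive protease control. Keep the buffer, temperature and time the same across tubes, choosing an incubation long enough to cut the wild type well.

Ask the students to compare the fragment regions of the lanes, since even the wild-type digest may retain some full-length protein. They should see cleavage products from wild type with active enzyme and none from the mutant. Use the single substitution as planned.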